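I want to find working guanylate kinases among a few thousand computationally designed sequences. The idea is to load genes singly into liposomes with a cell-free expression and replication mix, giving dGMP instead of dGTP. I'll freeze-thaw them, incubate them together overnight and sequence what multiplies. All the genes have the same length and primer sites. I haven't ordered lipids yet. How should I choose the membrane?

**Best answer**

Your readout tells you where a small molecule was available, and you want to know where it was made. Those differ whenever material can pass from a source to its surroundings. Citrus breeders face this with shoots grafted onto infected roots: a resistant shoot's stem can test positive for bacterial DNA, probably because the roots keep supplying it.

Your working designs could similarly supply the failures. In an ordinary DOPC/DOPE/DOPG/cardiolipin expression membrane, inactive genes that cannot replicate alone amplify substantially among producers. Nucleotide leakage is the likely explanation, although it is inferred. You would end up pursuing designs that do nothing.

Choose for retention as well as expression, since even a charged product may feed genes in other liposomes. Per 10 mg of lipid, start with 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol. That is 30 mol% cholesterol, which gives partial protection and may not be optimal. Make separate batches carrying known active and dead kinases. Incubate each alone, and both mixed 1:1 after thawing is finished, with external DNase. Measure the dead gene's extra amplification in the mixture by specific qPCR, and compare against cholesterol-free batches before committing your designs.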